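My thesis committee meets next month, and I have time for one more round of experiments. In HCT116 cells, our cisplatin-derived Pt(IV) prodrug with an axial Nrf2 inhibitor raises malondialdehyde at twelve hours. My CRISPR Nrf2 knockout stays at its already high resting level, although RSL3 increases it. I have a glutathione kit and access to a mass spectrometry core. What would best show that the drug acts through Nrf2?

Book the core to measure uptake and release in both genotypes. Collect washed cells at 4, 12 and 24 hours, and request total platinum plus LC-MS of the intact complex and detached inhibitor. Your drug works only after reduction, and removing Nrf2 may weaken that chemistry. A shortage of active drug would look just like a missing target, even with your high resting level and working RSL3 control.

Alongside, repeat the malondialdehyde assay with vehicle and equimolar prodrug, cisplatin, inhibitor, and cisplatin with inhibitor. Cisplatin requires no reduction, so its success in the knockout would cast doubt on prodrug delivery.

Tell the committee that Nrf2 dependence is supported if uptake and release both match. If platinum enters equally but less inhibitor detaches, activation is impaired and the mechanism remains open.

Use the kit for context, since protein cysteines may activate the complex whatever glutathione reads. Findings on glutathione's importance vary across laboratories, so send the core parental samples treated with buthionine sulfoximine too, and see whether release falls.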